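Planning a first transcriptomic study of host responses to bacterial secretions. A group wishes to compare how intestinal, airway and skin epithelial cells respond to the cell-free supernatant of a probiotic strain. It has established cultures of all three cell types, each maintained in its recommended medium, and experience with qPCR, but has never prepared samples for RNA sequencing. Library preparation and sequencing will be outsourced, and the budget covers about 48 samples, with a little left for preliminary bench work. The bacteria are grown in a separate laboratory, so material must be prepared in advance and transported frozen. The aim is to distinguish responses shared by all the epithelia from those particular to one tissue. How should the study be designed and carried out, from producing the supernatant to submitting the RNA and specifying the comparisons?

I would use three cell types, three treatments (supernatant, uninoculated broth and untreated) and five independent replicates at one time point. That makes 45 libraries, with three spare.

1. Grow five independent bacterial cultures to the same density in one broth lot. Centrifuge, neutralise, filter at 0.22 µm and check sterility. Process control broth identically, freeze single-use aliquots at −80°C, and ship on dry ice.

2. Test a common exposure medium, because medium differences can mimic tissue specificity. If it is poorly tolerated, keep the recommended media and acknowledge that confounding.

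3. Pilot supernatant and broth on each cell type in twofold steps from 4% to about 0.06%. Tolerance of MRS broth can differ tenfold between lines, and airway cells such as BEAS-2B may need well below 1%. Test at 6 and 24 hours, using viability and then, at tolerated doses, qPCR of genes such as CXCL8 and NFKBIA. Choose one dose at which broth leaves all three at least 90% as viable as untreated cells. Above that, broth injury can pass for a tissue-specific response, even with a matched control. Favour six hours for direct responses, and include matched lactate to check specificity.

4. Run each replicate on a separate day with its own supernatant batch, including all nine conditions at matched confluence.

5. Extract in balanced batches using columns with DNase. Aim for at least 500 ng with RIN 8 or above, and request stranded poly(A) libraries, prepared together, at 25 to 30 million read pairs each.

6. In DESeq2, model replicate, cell type, treatment and the cell type by treatment interaction. Compare supernatant with broth at 5% FDR, and broth with untreated to check for stress responses. Shared genes should change in the same direction in all three, while specific responses require a significant interaction.

With one line per tissue, confirm key differences by qPCR in a second line or primary cells.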